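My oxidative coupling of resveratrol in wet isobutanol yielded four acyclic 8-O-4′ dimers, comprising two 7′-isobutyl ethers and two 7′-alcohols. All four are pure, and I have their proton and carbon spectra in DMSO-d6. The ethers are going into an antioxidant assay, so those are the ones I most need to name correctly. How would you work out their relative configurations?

Compare the two ethers with each other at C-7′ and C-8′. The one with both shifts higher, usually by 0.5–1 ppm, is provisionally threo. Make sure the spectra were acquired under the same conditions and can distinguish a few tenths of a ppm.

Verify the carbon labels with HSQC and HMBC first. In isobutyl ethers, C-7′ falls near 84 ppm and C-8′ near 82 ppm, whereas in alcohols C-7′ is the upfield signal, near 76 ppm. Never rank an ether against an alcohol.

You might expect the usual coupling rule to work once there is no 7′-hydroxyl to hydrogen bond with DMSO. Unfortunately, the ethers' H-7′/H-8′ couplings are just as indistinguishable as the alcohols', probably through conformational averaging, and ROE also fails.

Use your alcohols to check the carbon criterion. Rank them the same way, then measure their H-8′ doublets in acetone-d6. The downfield isomer should give about 7 Hz and the other about 6 Hz. That solvent check is untested for ethers, so do not impose those values on them. If the alcohol results conflict, treat all four names as tentative.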